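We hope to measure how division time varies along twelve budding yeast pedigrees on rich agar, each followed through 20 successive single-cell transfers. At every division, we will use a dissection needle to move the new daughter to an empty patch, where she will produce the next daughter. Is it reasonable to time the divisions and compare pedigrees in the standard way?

Yes. Sampling position matters when lines are repeatedly taken from one part of a grown colony. In E. coli on agar, center picks yield slower-growing, more stress-tolerant lines than edge picks, even with single-cell bottlenecks.

You separate the cells at every division, so your lineages never pass through a colony. There is no starved interior to alter mutation and no expanding rim to favor fast growers. Move each daughter as planned, record the interval until her own daughter separates, and compare those intervals across the twelve pedigrees.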